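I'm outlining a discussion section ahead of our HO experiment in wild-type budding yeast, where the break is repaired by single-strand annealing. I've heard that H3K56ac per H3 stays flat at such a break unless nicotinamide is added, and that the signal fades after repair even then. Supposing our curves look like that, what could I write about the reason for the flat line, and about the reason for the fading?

These need two different sentences. For the flat line I can be direct: sirtuin deacetylation prevents H3K56ac from building up, so ordinary ChIP misses the rise although chromatin reassembles. For the fading I can only offer candidates. Histone exchange might remove the marked H3, or inhibition might be incomplete, and these curves would not separate the two.

To show that our data fit masking, I need a split culture, with and without 25 mM nicotinamide, sampled closely from induction through repair so that I catch the peak. I'll report (H3K56ac IP/input)/(H3 IP/input), relative to each culture's precut value, at 0.6 kb from the break and at SMC2. The rise should belong only to the treated break, with repair and H3 recovery similar in both cultures. If SMC2 climbs equally or repair shifts, I must describe a broader drug effect instead.

If those controls hold, I'll attribute the missing rise to sirtuin deacetylation at this site, list both possibilities for the decline, and cite the loss and return of total H3 as our evidence of reassembly.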